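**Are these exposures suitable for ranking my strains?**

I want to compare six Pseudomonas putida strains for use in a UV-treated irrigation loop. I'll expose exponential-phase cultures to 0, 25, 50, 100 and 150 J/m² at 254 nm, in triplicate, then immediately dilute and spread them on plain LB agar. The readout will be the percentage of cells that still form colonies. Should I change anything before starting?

**Best answer**

Your series is fine. A dose of 100 J/m² does mislead people who count UV-induced mutants in growing P. putida, because it can conceal a response that is clear at 5 J/m². You are counting survivors on plain agar and scoring no mutants, so that problem does not arise. Killing is exactly what you want to measure.

Divide viable cells per ml at each dose by the unexposed value, plot the fractions on a logarithmic axis, and rank the strains by their survival curves. Go ahead as planned.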